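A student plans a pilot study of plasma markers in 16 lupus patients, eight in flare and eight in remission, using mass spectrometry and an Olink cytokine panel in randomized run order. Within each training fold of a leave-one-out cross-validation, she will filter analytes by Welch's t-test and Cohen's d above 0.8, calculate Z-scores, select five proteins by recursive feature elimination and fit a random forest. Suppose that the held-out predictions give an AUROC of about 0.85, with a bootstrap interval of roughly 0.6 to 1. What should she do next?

Leave-one-out cross-validation builds a model on 15 patients, predicts the sixteenth and repeats this until everyone has been held out. It gives a fair estimate provided that the held-out patient influences none of the modelling. Here, filtering, scaling, feature elimination and fitting all happen within the training fold, so that condition is met. Randomized run order also guards against instrument drift masquerading as flare.

Could training on nearly the whole cohort flatter the result? It gives the model no information about the patient being predicted, and 15 is close to the 16 on which the final model will be built. Holding out four at a time might lower the AUROC, but mainly because a model trained on 12 patients has less to learn from. If anything, leave-one-out can be slightly pessimistic here, since the held-out patient's class is always the minority in training, seven against eight. There is no reason to change the scheme.

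An AUROC of 0.85 means that a randomly chosen patient in flare outscores one in remission about 85% of the time. The interval, itself approximate with so few patients, runs from weak to excellent discrimination. This is an encouraging pilot result, and her next step should be to test the panel in a larger, independent cohort.

She should first run the same pipeline on all 16 patients to choose the final five proteins, reporting how often each was selected across the folds. She should then establish targeted assays, fix the scaling, model and decision threshold, and apply them to new samples while blinded to clinical status. Roughly 40 to 50 patients per group would narrow the 95% interval to about 0.08 either side of an AUROC near 0.85. Measuring complement C3, C4 and anti-dsDNA in those patients would show whether the panel adds to current monitoring.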